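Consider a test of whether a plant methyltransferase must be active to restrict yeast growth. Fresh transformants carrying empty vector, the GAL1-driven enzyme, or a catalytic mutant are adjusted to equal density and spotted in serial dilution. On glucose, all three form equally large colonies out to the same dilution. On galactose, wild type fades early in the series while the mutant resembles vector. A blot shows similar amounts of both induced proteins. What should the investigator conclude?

The ordinary galactose comparison answers this question. It becomes misleading when induction makes even the mutant inhibitory, and with a very potent enzyme the useful contrast may then appear on glucose through promoter leak. Here, wild type grows normally on glucose and the induced mutant stays healthy, so neither complication applies.

Score the galactose plate as usual. Count the dilution steps separating wild type from mutant, with k fivefold steps representing roughly a 5^k-fold difference. Because both proteins accumulate similarly, the investigator can conclude that the result supports catalysis-dependent inhibition.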